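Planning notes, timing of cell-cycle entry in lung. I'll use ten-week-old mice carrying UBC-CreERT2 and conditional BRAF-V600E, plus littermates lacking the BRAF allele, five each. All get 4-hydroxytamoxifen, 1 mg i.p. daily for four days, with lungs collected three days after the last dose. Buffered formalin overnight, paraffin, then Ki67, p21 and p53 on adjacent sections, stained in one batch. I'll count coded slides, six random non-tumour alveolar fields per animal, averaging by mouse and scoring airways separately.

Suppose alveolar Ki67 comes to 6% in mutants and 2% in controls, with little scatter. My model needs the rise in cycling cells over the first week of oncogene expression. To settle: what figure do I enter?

The littermates match the mutants for Cre activation, drug exposure and staining, so the difference can be attributed to the BRAF allele. Reading it as a first-week rise also requires that mutant alveoli started near 2%.

CreERT2 can recombine at a low rate without ligand, and ten weeks allows some BRAF-expressing clones to grow. To explain the whole difference, however, such cells would have to be common. As a rough calculation, even if 25% of them were Ki67-positive, they would need to make up about a sixth of all cells in apparently normal alveoli. Rare recombination followed by that much growth should produce focal hyperplasia and adenomas, which the field selection largely excludes, and would tend to vary between animals. A consistent rise across non-tumour fields fits widespread induction much better. Uninduced mutants would measure any residual contribution, but it is probably small.

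Ki67 also labels dividing macrophages and other non-epithelial cells, and the UBC driver is active in them too. They could contribute appreciably, which leaves the total alveolar count valid but would require an SPC co-stain if the model concerns type II cells specifically. Body-wide BRAF activation can also make mice ill within days, so they need close monitoring, and any earlier collection must be entered at its actual time.

The figure to enter is a rise of 4 percentage points, from 2% to 6%, or threefold, at about six days after the first dose. It represents the net increase in the cycling fraction of non-tumour alveolar cells at that time, rather than a rate of entry or the week's peak.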